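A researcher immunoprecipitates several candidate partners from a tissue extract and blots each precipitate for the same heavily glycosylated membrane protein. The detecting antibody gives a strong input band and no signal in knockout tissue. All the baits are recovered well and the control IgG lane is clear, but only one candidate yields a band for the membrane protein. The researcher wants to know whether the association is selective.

**1. Do these controls establish selectivity?**

They do not, because none shows that the antibody recognizes the molecules bound to the other candidates. Partners can associate with differently modified pools of one protein. An antibody that misses a pool produces false negatives, even on denaturing gels, and so exaggerates selectivity.

**2. What should be done at the bench?**

Above all, probe every precipitate at well-separated epitopes away from likely glycosylation sites. For α2δ1, make the α2 N terminus the primary target, confirm with δ1, and treat internal antibodies as supplementary.

Give each antibody its own blot of the same reduced eluates, with input and IgG lanes. A gradient gel and 0.2 µm PVDF retain both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. Pick secondaries that will not reveal overlapping IgG chains.

Deglycosylate a portion too. Heat washed beads at 100°C for 10 minutes in pH 7.7 phosphate buffer with 0.5% SDS and 1% β-mercaptoethanol. After cooling, bring octylthioglucoside to 0.65% and incubate with and without PNGase F at 37°C for 18 hours. Apply both α2 antibodies and look for a shift to roughly 100 kDa. Capture whole lanes, noting possible degraded α2 near 75 kDa separately.

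**3. How should the blots be interpreted?**

A candidate is associated if the primary and confirming probes reproducibly exceed IgG, regardless of the original antibody. A negative call requires good bait capture and failure of every probe. Question biologically inconsistent patterns, such as an NMDA receptor result that is positive for NR2 but negative for the obligatory NR1.

Calculate the unsaturated internal signal divided by the N-terminal signal for each partner. Variation suggests unequal recognition, particularly if it persists after reloading to match N-terminal signals.

The supporting evidence is narrow, and terminal epitopes may not suit every protein. Masking by sugars gains support only if digestion restores a missing signal, so digestion cannot substitute for another antibody.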